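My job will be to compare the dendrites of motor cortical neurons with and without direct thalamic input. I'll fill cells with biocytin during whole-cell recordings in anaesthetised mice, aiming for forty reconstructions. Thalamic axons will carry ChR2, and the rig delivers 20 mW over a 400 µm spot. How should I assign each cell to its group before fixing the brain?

Everything rests on a sorting test, and the one I know belongs to a different preparation. If I import it whole, I also import its assumptions about what each ingredient does and how much reaches the target. A test can go on giving tidy labels after those assumptions have failed.

In a slice I'd block spikes with about 1 µM tetrodotoxin (TTX), then recover direct release with 4-aminopyridine (4-AP). From the surface of a whole brain, so little TTX might spare deep neurons. Indirectly driven cells would enter my connected group and dilute any anatomical difference. And I'd be giving a convulsant for nothing, because in vivo, at this power, direct responses outlast TTX alone while indirect ones disappear. I couldn't have deduced that, and the difference from slices still has no established explanation.

So I'll record onset latencies with 2 ms, 20 mW pulses, apply 1 mM topical TTX without 4-AP, and verify that injected current no longer fires the cell. Then I'll repeat the stimuli and label cells as connected or as having no detectable direct input. My sections will also let me check for cortical cell bodies expressing ChR2.

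After roughly 15 cells, I'll compare the groups' pre-drug latencies, expecting a boundary around 5 ms. If they overlap much, I'll stay with TTX. If they don't, I'll sort the remaining fills by latency under identical light.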